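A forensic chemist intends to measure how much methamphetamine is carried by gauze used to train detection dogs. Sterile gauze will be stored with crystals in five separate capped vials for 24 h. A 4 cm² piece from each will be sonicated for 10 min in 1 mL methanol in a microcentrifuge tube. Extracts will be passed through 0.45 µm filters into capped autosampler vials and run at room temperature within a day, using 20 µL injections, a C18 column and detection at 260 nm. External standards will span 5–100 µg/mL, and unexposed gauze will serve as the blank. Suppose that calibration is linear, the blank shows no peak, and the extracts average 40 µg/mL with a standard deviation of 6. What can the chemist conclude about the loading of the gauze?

Let's begin with what the detector sees, which is anything absorbing at 260 nm at methamphetamine's retention time. If the gauze, tube or filter supplied that signal, we would see it in the unexposed gauze extract, and we don't. That blank cannot cover volatile aromatic impurities from the crystals, which deserve a thought because methamphetamine absorbs weakly. However, they would have to co-elute with it, and neutral aromatics normally separate well from this amine on C18. Without methamphetamine, we would expect no matching peak.

Next, could the wait change the concentration? Methamphetamine is stable in methanol for far longer than a day at room temperature, and methanol keeps it well dissolved. Even a 10% error would require about 4 µg to stick to the container or roughly 90 µL of each millilitre to evaporate. Neither is likely in a capped vial, and either would still be smaller than the 15% spread between pieces.

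We might also leave some drug on the gauze, but a soluble surface deposit should come off readily during sonication in methanol. Any modest shortfall is covered by describing the result as extractable drug.

Our mean lies comfortably within the calibration range, so we multiply 40 µg/mL by 1 mL. The chemist can conclude that, after 24 hours under these conditions, the gauze carries about 40 ± 6 µg of extractable methamphetamine per piece, or 10 ± 1.5 µg/cm² (mean ± standard deviation, five vials).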